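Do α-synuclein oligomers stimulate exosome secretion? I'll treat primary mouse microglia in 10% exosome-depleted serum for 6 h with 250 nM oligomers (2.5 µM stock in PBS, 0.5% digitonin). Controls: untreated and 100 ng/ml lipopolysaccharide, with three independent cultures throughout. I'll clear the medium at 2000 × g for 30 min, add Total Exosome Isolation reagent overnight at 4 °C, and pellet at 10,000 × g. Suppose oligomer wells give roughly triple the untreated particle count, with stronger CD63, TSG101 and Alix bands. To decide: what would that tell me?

I need to check what the oligomer wells receive besides oligomers. Going from 2.5 µM to 250 nM is only a tenfold dilution, so they also get 0.05% digitonin, or 500 µg/ml. Neither control contains any.

Could that rupture the cells? Roughly 10 to 50 µg/ml permeabilizes plasma membranes within minutes, and I would be applying at least ten times that for six hours. Serum will bind some, but it would have to remove well over 90%. I have about 400 µM digitonin against, roughly, a few tens of micromolar unesterified serum cholesterol at most, and I would not expect protein binding to close that gap. Most of the microglia will probably be permeabilized and die.

Would my isolation exclude the debris? The 2000 × g spin removes cells and large pieces, but leaves small membrane fragments, endosomal vesicles and protein complexes, which the polymer reagent precipitates. These can raise particle counts and carry CD63, TSG101 and Alix, so stronger bands cannot distinguish secretion from lysis. Comparing with untreated or lipopolysaccharide wells cannot cancel an artefact confined to the oligomer wells.

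I would therefore read the tripling as probable digitonin damage, which tells me nothing reliable about oligomer-stimulated secretion. I would prepare detergent-free oligomers, or remove the digitonin and confirm that the oligomers survive, then compare them with identically processed vehicle. I would also test 0.05% digitonin alone, measure LDH release and blot the pellets for calnexin. Only an increase from intact cells over matched vehicle would support secretion.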